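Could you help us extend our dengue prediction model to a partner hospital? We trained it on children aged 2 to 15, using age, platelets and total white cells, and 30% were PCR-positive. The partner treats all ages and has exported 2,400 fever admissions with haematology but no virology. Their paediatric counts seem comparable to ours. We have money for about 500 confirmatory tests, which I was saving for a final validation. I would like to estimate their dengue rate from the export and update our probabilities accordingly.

Spend those tests now, because the dengue rate itself needs to come from them. Estimators that use only the export, including expectation-maximisation, can turn modest hospital differences into large prevalence errors. Simple averaging sometimes lands closer, but it is pulled towards your 30%.

1. Limit deployment to ages 2 to 15. A paediatric model may rank adults poorly, and changing the prevalence cannot fix ranking.
2. Test 500 consecutive eligible children, including those with low scores. Randomly reserve 100 for checking. The other 400 give prevalence π to within about five points.
3. Meanwhile, regard the probabilities as provisional, and try low and high prevalences to find which decisions are sensitive.
4. Add ln[π/(1 − π)] − ln(0.30/0.70) to the model's intercept.
5. In the reserved children, compare deviance and calibration plots for the old and new versions. This check will be coarse. If clear miscalibration remains, regress confirmed diagnosis on the original log-odds with a logistic model, or retrain.
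6. Agree a threshold using the partner's own sensitivity and specificity, and repeat the prevalence sample when the season turns.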